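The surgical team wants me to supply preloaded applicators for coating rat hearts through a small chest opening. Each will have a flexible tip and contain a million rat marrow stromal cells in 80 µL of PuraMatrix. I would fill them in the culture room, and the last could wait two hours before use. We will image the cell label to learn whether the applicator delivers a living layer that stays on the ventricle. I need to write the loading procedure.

The biggest choice comes before loading, and it is to leave out NaOH. Neutralizing for the long wait sounds kind, but it increases death of rat fetal membrane stromal cells within ten minutes, and I cannot assume marrow cells are spared. Sonicating and centrifuging neutral gel protects cells over that short interval, yet the product almost disappears from a beating rat heart within an hour. Acidic gel stays put, and marrow cells tolerate it for an hour at 0.8–1.0% peptide. Two hours in an applicator goes beyond that, so it needs testing.

My procedure will be as follows.

1. I will sonicate the acidic 2.5% stock to thin it.
2. I will calculate the stock volume as final volume × target concentration ÷ stock concentration. Here, 80 × 0.8 ÷ 2.5 rounds to 26 µL. I will not thicken the gel for easier handling, because 1.2% or more reduces viability within ten minutes.
3. I will add 14 µL of 57% (w/v) sucrose, giving 10% in the finished dose.
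4. I will suspend the cells separately in 40 µL of Hanks' balanced salt solution.
5. I will gently combine the two and load at once, because the salt starts gelation.
6. I will dispense test doses through the actual tip at ten minutes and two hours, and compare dead-cell staining with cells held in saline for the same times.
7. I will apply labeled doses drop by drop to beating hearts, including doses held for two hours, and look for the cells an hour later. A blob that sticks to a tilted dish cannot answer that question.

Until the preloaded doses pass both checks, I will send the acidic peptide and the cells to surgery in separate tubes, to be mixed when each heart is exposed and applied promptly by pipette.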